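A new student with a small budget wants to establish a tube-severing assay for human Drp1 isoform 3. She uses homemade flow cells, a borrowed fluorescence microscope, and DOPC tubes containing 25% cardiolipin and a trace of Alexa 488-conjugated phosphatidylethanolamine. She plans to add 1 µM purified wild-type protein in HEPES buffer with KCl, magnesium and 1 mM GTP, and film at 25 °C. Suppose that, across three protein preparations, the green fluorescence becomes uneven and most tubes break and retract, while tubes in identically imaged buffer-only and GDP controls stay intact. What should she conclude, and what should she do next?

Uneven fluorescence followed by breakage is what Drp1 constriction and severing should look like. For tubes narrower than the optical resolution, brightness tracks the amount of membrane per unit length, provided the signal comes only from lipid. With unlabelled protein and a trace headgroup dye, that is a reasonable reading, although some dye exclusion from scaffolds would make calculated radii uncertain. Retraction of the cut ends needs no such calibration.

Tube assays suited to classical dynamin need a lipid that recruits the protein, tubes narrow enough to encircle, and some membrane tension. Cardiolipin supplies the recruitment here, Drp1 can assemble on comparatively wide tubes, and retraction indicates tension. That tension probably helps scission, which limits claims about mitochondria but is normal for this assay.

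Shear or rough glass in homemade cells could snap tubes, but should also do so in the controls. Detergent or another disruptive contaminant would accompany the protein into the GDP condition, and three preparations make a batch accident unlikely. Light damage alone is excluded by the identical imaging. Light could conceivably damage only constricted tubes, but a trace of water-exposed dye on largely monounsaturated DOPC, with intact controls, gives little reason to prefer that explanation. The GDP comparison does not separate GTP binding from hydrolysis, though establishing the assay does not require that distinction.

She can conclude with good confidence that her Drp1 severs these tubes in a GTP-dependent manner under these conditions. She should keep the protocol, extract the fraction of tubes cut and the time to first cut from the existing movies, treating each preparation as a replicate, and begin using the assay.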